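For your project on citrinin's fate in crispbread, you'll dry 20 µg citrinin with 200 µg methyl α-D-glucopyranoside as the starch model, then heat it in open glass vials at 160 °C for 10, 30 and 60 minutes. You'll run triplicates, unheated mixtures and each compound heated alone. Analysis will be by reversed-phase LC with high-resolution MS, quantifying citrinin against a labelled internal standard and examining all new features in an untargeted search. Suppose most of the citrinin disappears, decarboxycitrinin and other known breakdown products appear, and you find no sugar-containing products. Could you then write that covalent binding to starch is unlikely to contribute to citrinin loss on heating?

I am starting with about 80 nmol of citrinin and 1 µmol of glucoside, a thirteenfold excess. As the solution dries, though, the two may crystallize separately. From memory, the glucoside melts a little below 170 °C, so at 160 °C I cannot count on a mixed melt. Citrinin could decompose while barely touching a sugar hydroxyl, whereas in crispbread it is dispersed through a vast excess of initially wet, partly gelatinized starch. The model also lacks reducing ends, although starch has so few that this worries me less.

On heating, citrinin can decarboxylate, perhaps leave the open vial as volatile products, or attach to sugar, for instance through its carboxyl group. An adduct might then break down or react onward into browned, oligomeric material. Finding decarboxycitrinin shows that one route operates, but not how much of the loss it explains.

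Next I dissolve the residue and inject it. Anything insoluble stays on the glass or filter and never reaches the untargeted search. A simple citrinin glucoside conjugate should be retained on reversed phase, but it could hydrolyse in the solvent, ionize poorly or shed its sugar in the source and resemble a breakdown product. The labelled standard corrects only for free citrinin, and neither the unheated mixtures nor the compounds heated alone show that I could recover and detect an adduct.

I am therefore left with an accurate figure for the loss and only a qualitative list of products. Without their response factors, a sizeable bound fraction could be missing unnoticed. Even a closed balance in these vials would leave the problem of contact unresolved.

The risk of a false negative is too substantial for me to call starch binding unlikely. I would write only that citrinin degraded and no soluble sugar conjugates were detected in this dry model. Before saying more, I would heat citrinin in moistened starch, extract the free compounds, and digest the residue enzymatically to look for bound forms alongside an unheated control.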